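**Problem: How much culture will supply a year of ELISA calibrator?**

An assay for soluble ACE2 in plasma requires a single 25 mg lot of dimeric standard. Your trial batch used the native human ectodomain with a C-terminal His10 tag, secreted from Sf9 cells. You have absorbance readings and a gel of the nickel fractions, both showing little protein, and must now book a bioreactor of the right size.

Change the construct to T371W before calculating any volume. The native ectodomain is a working zinc carboxypeptidase and can digest its own C-terminal tag in the medium. Your fractions therefore measure only what stayed tagged, and scaling from them would send most of the product to waste. The tryptophan obstructs the substrate pocket but leaves the dimer intact, and this calibrator has no need for catalysis.

Confirm the cause on saved medium. A heavy anti-ACE2 band with a faint anti-His band indicates lost tag, whereas two faint bands suggest an expression fault.

Budget on roughly 10 mg/L for the mutant. Dividing 25 mg by that yield gives 2.5 L, plus a margin for later losses. Wild type protected with 1 mM EDTA would need 25 L or more. Keep EDTA out of the mutant culture, where it also costs at least tenfold in yield.

These estimates rest on one construct design, so verify them in a small flask before booking. Check also that your ELISA antibodies recognize mutant and wild type equally, or the plasma concentrations will be biased.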